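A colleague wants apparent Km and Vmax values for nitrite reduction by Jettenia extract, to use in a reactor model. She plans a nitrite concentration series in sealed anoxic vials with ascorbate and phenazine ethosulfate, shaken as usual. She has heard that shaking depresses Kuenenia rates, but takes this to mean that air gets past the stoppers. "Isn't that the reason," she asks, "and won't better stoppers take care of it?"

The Kuenenia loss is real, but blaming leaks is speculation, so new stoppers may change nothing. Should Jettenia respond similarly, her model would inherit understated rates. Ample headspace helps Kuenenia, making 0.3 mL per 20 mL vial a sensible start. She should compare shaken and unshaken triplicates from one extract, equal in temperature, headspace and anoxic treatment, each with enzyme-free blanks, reading nitrite loss at two and four hours. Unless shaking improves corrected rates well beyond replicate noise, she should collect the kinetic series unshaken.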